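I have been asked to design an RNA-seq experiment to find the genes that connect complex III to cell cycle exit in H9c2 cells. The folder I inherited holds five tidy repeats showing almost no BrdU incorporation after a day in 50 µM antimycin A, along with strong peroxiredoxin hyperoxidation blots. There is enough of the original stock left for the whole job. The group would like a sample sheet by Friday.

Data like these usually arise when someone dissolves one vial and works through the aliquots. Five repeats then describe that vial very well. Antimycin is a mixture made by fermentation, and at 50 µM one lot can arrest H9c2 cells that would keep cycling in another. The blots would look much the same either way, and an excess of drug may bring out additional activities. I could spend the sequencing budget characterizing one purchase.

So a pilot comes first. I will record our lot number and get two different lots, at least one from another supplier. Each repeat will carry all three over a dose range, plus vehicle, with nuclear counts, BrdU and oxygen consumption. I will calculate doublings as log2(final/initial count), keeping the lots apart.

If all arrest the cells at doses that block respiration, and ideally myxothiazol does too, sequencing can proceed. If any allows division despite sustained inhibition, our premise needs changing. The evidence on lot differences is too thin to predict which I will see, so Friday's sheet will be provisional.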